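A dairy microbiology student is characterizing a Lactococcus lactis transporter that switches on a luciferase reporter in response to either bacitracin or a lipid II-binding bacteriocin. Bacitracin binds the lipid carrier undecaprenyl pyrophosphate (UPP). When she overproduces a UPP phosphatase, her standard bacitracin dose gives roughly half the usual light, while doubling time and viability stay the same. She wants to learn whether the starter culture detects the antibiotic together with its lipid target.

**Question 1. What does the dimmer signal establish?**

It leaves the role of UPP open. Overproducing an enzyme that consumes a target can dampen signaling generally without harming growth. The informative quantity is the EC50, the dose giving half the maximal response. Because complex concentration at low occupancy is approximately [drug][target]/Kd, changing the target pool should move the EC50 for bacitracin while sparing drugs that bind something else.

**Question 2. Which experiment should she do next?**

She should make UPP accumulate, which may expose a shift that depletion misses. She can delete the main UPP phosphatase, consulting any pathway model to avoid altering adjacent intermediates, and complement the deletion.

Each strain then gets a subinhibitory bacitracin titration, up to saturation if possible. Drug-free wells show whether the lipid signals by itself. A pilot time course will identify an early steady state for reading light per OD.

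Crucially, she must also titrate the bacteriocin and test a related sensor with its own inducer. Neither healthy growth nor a catalytically dead enzyme rules out pathway-wide effects of catalysis. If the transporter induces its own genes, she should repeat the comparison with it under an independent promoter.

**Question 3. How should she judge the curves?**

After inspecting the unscaled plateaus, she sets each strain's minimum to 0 and maximum to 100 and fits y = 100/(1 + (EC50/dose)^h), with slope h. An extra sum-of-squares F test tells her whether separate EC50 values fit better than one.

A parallel shift confined to bacitracin supports a role for UPP, without demonstrating direct binding. Curves that coincide after scaling, with equally dimmed controls, point to general dampening. Support for this test comes from Bacillus subtilis, and findings elsewhere are mixed, so she should verify it in Lactococcus through complementation and, ideally, UPP measurements.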